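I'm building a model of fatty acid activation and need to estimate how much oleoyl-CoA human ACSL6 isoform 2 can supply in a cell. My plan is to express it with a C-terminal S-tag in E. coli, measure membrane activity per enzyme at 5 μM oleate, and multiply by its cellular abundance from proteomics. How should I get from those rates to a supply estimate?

Rates from recombinant ACSL6 depend on the construct. In bacterial membranes, your proposed fusion is roughly tenfold slower than one with N-terminal hexahistidine, and your estimate would inherit any such loss. Whether that reflects the tag's location or the S-tag itself is still open. Make the N-terminal hexahistidine version, leaving the C-terminus native. Results differ between labs, so compare it with separately expressed untagged enzyme instead of applying a correction factor. If their background-subtracted rates per enzyme agree, multiply that rate by abundance for a first estimate. Otherwise, build the model on the untagged rate.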